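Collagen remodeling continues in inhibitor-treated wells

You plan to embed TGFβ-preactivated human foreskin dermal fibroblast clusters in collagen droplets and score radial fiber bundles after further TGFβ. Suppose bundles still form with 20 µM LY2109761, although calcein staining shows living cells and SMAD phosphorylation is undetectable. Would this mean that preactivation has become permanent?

That conclusion does not follow. At 20 µM, LY2109761 itself drives remodeling through MEK–ERK while leaving cells viable and SMAD silent.

Lower the dose and test the drug alone. Score bundles across threefold dilutions from 20 µM to below 1 µM, with and without TGFβ, matching DMSO at 0.2% or less. Add drug 90 minutes before TGFβ and read at 72 hours. Bundling above vehicle with drug alone shows stimulation. Use 2 µM, which suppresses remodeling in these cells, and assess what remains against vehicle.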